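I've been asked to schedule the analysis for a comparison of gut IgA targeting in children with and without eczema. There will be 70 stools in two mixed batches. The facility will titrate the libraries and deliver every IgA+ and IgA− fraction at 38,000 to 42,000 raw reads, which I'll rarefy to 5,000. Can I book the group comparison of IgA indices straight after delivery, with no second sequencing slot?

Each index combines two separate measurements, so I should consider whether anything besides biology sets them apart. A procedural difference that enters a score and varies between groups can pass for a finding. For this index, a gap in raw depth between partner fractions can matter even after rarefaction. That ordinarily means logging the gap, testing it and carrying it as a covariate, with resequencing if it divides the groups.

But there has to be an appreciable gap. My most unequal possible pair is 42,000 against 38,000, only about a tenth apart, and adjustment matters little when paired depths are similar throughout. I'll book the analysis for the week of delivery without a second slot, rarefy as planned, and fit each taxon on eczema status, batch, age and sex, with the usual false discovery control.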